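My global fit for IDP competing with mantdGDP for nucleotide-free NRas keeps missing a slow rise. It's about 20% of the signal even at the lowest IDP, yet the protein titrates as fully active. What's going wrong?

My best bet is that about a fifth of your NRas isn't immediately available to bind. It may be in a slowly converting non-binding state, which nucleotide-free KRas seems able to adopt, or still carry nucleotide from stripping. Either can titrate as fully active, because a titration gives it time to catch up. Displacement of IDP by probe also produces a slow rise, but that should shrink towards zero as IDP falls.

The quickest test is to omit IDP and shoot protein against two or three mantdGDP concentrations, all in at least fivefold excess, recording for as long as your longest competition trace. If the rise persists with the same rate and fraction, look to the protein. Check a denatured sample's supernatant by HPLC, and if you find GDP or the stripping analogue, extend the phosphatase or phosphodiesterase treatment, respectively, and desalt again. If it's clean, suspect conformation or reversible aggregation, and try freshly gel-filtered protein kept cold.

If the rise disappears without IDP, your lowest concentration was already capturing protein. Let the IDP off-rate float, or measure it by chasing preformed complex with excess probe. If it persists but speeds up in proportion to probe, suspect a slower-binding population, after checking that your model allows for probe depletion.

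You can probably rescue the existing data by adding a non-binding state in slow equilibrium with free NRas. Start it at 20%, with its size and rate shared across traces and constrained by an IDP-free control from the same prep. Otherwise the fit credits that rise to IDP, which can inflate its on-rate and skew its off-rate.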